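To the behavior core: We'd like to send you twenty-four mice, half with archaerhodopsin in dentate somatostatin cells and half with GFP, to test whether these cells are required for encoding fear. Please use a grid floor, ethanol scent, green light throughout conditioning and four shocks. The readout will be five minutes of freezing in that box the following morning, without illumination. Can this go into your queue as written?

One ingredient of training, the silencing, is missing from your readout. Whenever an intervention accompanies learning, the animal may later need it to reach the memory. In your mice, disinhibited granule cells would probably be favored for storing the experience, and the floor and scent might not suffice to recruit them again. A retrieval problem would then be written up as an encoding failure.

An unlit test cannot separate the two, because silencing somatostatin cells a second time can bring out fear that seemed absent. This isn't consistent across laboratories, so we suggest checking it with these amendments.

Before conditioning, we would run three minutes off and three on to see whether silencing itself causes freezing. Please also send opsin mice to be shocked without light, which should show no later rise under illumination.

At about 24 hours, every mouse would get two minutes off, three on and two off, at the training light settings and without shocks, in both your box and a clearly different one. We need both because somatostatin silencing can work in a novel setting, whereas other manipulations may restore freezing only where training occurred. We would counterbalance box order, run your unlit test afterwards, and compare the rise and reversal of freezing with the GFP group.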